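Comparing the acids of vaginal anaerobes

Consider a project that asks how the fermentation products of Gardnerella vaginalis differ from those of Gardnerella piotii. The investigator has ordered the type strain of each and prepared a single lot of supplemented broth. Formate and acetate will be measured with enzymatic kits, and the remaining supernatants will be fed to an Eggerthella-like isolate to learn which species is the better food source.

This design risks mistaking a strain's defect for a species difference. The G. vaginalis type strain, ATCC 14018, lacks detectable formate output, probably owing to a premature stop codon in the gene for pyruvate formate-lyase. UPII 315-A and other Gardnerella do release formate, which this recipient consumes. Substitute UPII 315-A, and qualify both donors before comparing them. Check that their formate and acetate genes have uninterrupted reading frames, then measure secretion against uninoculated broth in three anaerobic cultures after two days. Demonstrated function takes priority over type status, and species-wide yields require additional isolates.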